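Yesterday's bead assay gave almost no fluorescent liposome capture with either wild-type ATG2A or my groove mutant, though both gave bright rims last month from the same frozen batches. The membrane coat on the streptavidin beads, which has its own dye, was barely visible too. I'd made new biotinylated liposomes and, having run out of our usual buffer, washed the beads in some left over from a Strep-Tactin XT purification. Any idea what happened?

My best bet is that the leftover buffer contained biotin. Strep-Tactin XT elution buffer usually has 50 mM, which would saturate the streptavidin and stop your biotinylated liposomes from coating the beads. The faint coat puts the failure before the ATG2A step, so there's no reason yet to suspect either protein.

Check the bottle, because the ordinary wash buffer has no biotin and should be harmless unless it was contaminated or had detergent added. The next suspect is the new liposomes, with the biotinylated lipid omitted or too much lipid lost during preparation.

To tell these apart, wash fresh beads in either the leftover buffer or freshly made assay buffer, add the new liposomes for 20 to 30 minutes, rinse and image the coat at last month's settings. You don't need any protein. If only the fresh buffer gives bright rims, you have your answer. If both are dim, remake the liposomes with your usual biotinylated lipid content, typically around 1 mol%, and test the beads with a fluorescent biotin conjugate.

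Discard any beads that saw biotin, since washing won't restore them, and remake any liposomes that were hydrated in that buffer. Yesterday's run says nothing about the mutant, so repeat the comparison once the coat is bright, checking it before you thaw more protein.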